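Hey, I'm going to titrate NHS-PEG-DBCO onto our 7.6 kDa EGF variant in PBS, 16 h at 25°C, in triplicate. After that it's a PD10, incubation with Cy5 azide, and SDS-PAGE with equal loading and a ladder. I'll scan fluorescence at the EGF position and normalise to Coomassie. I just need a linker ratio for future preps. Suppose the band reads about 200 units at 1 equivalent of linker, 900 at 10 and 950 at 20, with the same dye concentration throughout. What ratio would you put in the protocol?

Going from 1 to 10 equivalents gives you 4.5 times the signal, while doubling again adds only about 6%, which is probably within the scatter of gel densitometry. That is what you'd expect as the few amines on a small protein fill up. At 1 equivalent, much of the NHS ester hydrolyses before it finds one, and by 10 there is enough to cover that loss.

A fixed dye concentration could also produce a plateau, but only if the Cy5 azide ran out. The PD10 removes most of the free linker, leaving at most a few DBCO groups per protein, so the usual several-fold excess of azide covers it. Keeping the dye constant is the right way to compare these samples, and the gel separates free dye from your band.

Using 20 equivalents would double the reagent cost and leave more hydrophobic linker to remove, for almost no extra labelling. I'd put 10 equivalents in the protocol, with the same protein concentration and 16 h at 25°C.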